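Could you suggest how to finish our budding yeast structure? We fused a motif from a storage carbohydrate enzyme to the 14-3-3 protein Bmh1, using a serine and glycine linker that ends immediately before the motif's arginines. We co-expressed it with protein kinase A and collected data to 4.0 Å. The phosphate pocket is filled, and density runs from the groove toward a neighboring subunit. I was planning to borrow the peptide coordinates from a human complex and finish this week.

Trace that connection before borrowing coordinates. Your kinase may have phosphorylated a linker serine, which could bind backwards and mimic the motif at this resolution. Evidence for this is sparse, so test it. In a peptide-free map, count residues from the neighbor's conserved C-terminal tryptophan to the phosphate, and note which end of the groove the chain enters. A continuous path too short for your intended serine implicates the linker. Refine both candidates identically in both directions, compare omit maps, and report any tie as ambiguous. Then remake the linker without serine or threonine and see whether the density changes.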